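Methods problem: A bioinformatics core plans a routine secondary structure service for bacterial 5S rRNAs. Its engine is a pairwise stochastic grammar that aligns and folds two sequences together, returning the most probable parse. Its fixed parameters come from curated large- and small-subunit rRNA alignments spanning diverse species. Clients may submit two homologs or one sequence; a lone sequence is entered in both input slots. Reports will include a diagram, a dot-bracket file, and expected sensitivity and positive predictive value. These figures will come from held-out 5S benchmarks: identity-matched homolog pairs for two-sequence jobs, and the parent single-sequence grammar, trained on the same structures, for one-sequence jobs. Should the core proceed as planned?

We start with two homologs entering the grammar. Its parameters come from large- and small-subunit rRNA, so they may transfer imperfectly to 5S, and the most probable parse may miss some true pairs. Both costs show up in a held-out 5S benchmark, and matching on identity accounts for how much covariation a client's pair offers. Those reports describe the calculation actually performed.

Now we put one sequence in both slots. It should align to itself without gaps, and we have added no information, so it is tempting to assume that we recover the parent grammar's answer. But the engine scores the copy as a real homolog in which every position has been conserved. Each unpaired base contributes roughly its single-sequence probability times the probability of remaining unchanged in a loop. Each base pair gets a corresponding factor for both partners remaining unchanged in a stem.

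Would those extra factors cancel between competing folds? They would if conserving a pair were always as probable as conserving the same two bases unpaired, and nothing in the training enforces that. Across diverse rRNAs, stems accumulate compensatory changes while many unpaired bases, notably adenines, are strongly conserved. Perfect identity therefore counts as structural evidence, although we created it by copying. Over about 120 nucleotides, even modest shifts in the weights can change which helices win.

That altered parse goes into the diagram and dot-bracket file, while the sensitivity and positive predictive value printed beside it come from a different predictor. Sharing training structures does not make the two equivalent. We cannot tell how large the discrepancy is, because neither planned benchmark is designed to test self-paired input.

As planned, the core risks misreporting accuracy for its one-sequence jobs. We should send those jobs through the parent single-sequence grammar, whose benchmark then applies, and launch the two-homolog service unchanged.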